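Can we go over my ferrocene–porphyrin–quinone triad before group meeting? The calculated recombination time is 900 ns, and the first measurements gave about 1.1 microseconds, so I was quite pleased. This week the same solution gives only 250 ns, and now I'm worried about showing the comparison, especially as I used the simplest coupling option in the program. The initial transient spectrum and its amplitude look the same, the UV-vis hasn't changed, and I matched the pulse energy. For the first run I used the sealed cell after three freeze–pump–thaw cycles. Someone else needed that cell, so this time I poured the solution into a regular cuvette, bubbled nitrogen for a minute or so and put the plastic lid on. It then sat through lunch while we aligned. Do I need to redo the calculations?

No, this gives you no reason to redo them. The likeliest cause is oxygen, since a minute of bubbling is marginal and a plastic lid lets air back in over lunch. The unchanged spectra and initial amplitude suggest that you are making the same state and it is being quenched afterwards.

The numbers fit, too. Going from 1.1 microseconds to 250 ns adds a decay rate of about 3 × 10⁶ s⁻¹. Air-saturated organic solvents hold roughly 2 mM oxygen, so you need a quenching constant of only about 1.5 × 10⁹ M⁻¹ s⁻¹, comfortably below the diffusion limit.

Borrow the sealed cell, repeat the three freeze–pump–thaw cycles and measure, then open it to air, shake and measure again. Recovery followed by shortening would settle it. If the cell is unavailable, align first, purge through a septum with solvent-saturated nitrogen for 15 to 20 minutes and measure immediately. If proper degassing doesn't restore the lifetime, make a fresh solution in case the transfer introduced water or another contaminant.

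At group meeting, show 900 ns against the preliminary degassed value of 1.1 microseconds, and mention the second run as probable oxygen quenching. Name the coupling method and describe the result as consistent with experiment, since these calculations are often uncertain by an order of magnitude.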